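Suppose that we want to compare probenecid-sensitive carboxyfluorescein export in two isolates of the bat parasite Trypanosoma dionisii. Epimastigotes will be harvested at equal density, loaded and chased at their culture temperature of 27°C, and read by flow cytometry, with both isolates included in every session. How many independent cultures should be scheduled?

Drift between sessions need not bias the comparison, because the isolates are always read together.

Replication, however, depends on effect size, and this effect is being measured at a setting borrowed from routine maintenance. If a process is slow there, inhibited and uninhibited samples finish close together, and repeats merely estimate a tiny difference more precisely.

Both isolates might thus score near zero and be declared alike. In T. cruzi, probenecid shifts only a few percent of cells at 27°C, against nearly half at 37°C, probably because untreated cells clear dye faster when warm. Its relative may behave similarly, but this must be checked.

The assay temperature should therefore be settled before the sample size. Pilot both isolates at 37°C and 27°C, with 30 minutes each for loading and efflux, titrating probenecid around 7.5 mM. Give every isolate and temperature its own vehicle gate, and verify survival at 37°C. If warming widens the separation, calculate replicates from the warm arm's effect and variance, retaining 27°C to describe transport under culture conditions.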